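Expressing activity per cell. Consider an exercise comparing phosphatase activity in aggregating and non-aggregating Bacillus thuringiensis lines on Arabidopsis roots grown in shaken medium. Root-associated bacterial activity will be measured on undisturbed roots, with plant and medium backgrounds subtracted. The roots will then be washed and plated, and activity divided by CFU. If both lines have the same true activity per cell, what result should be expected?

The aggregating line will probably appear more active per cell. Most of its biofilm can detach during washing, so cells that contributed activity go uncounted. Losing three quarters, for example, inflates the ratio fourfold.

Check the denominator by rinsing both lines gently and identically, keeping the fluid and any clumps shed during lifting. Disperse and plate roots and rinse, confirming dispersal microscopically. Subtract carried-over free cells, calculated as culture CFU/ml times carried volume. If unequal losses change the comparison, first try dividing activity by root plus corrected rinse CFU.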